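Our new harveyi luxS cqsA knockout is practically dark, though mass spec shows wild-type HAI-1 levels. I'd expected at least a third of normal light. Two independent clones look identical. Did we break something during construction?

Probably not. A nearly dark luxS cqsA mutant is expected, and two matching clones with normal HAI-1 fit that well.

The three signals don't each supply a third of the light, and HAI-1 gives very little without a second signal. Their receptors share one phosphorelay, and without AI-2 and CAI-1, LuxPQ and CqsS stay in kinase mode. Together they outweigh the phosphatase activity of HAI-1-bound LuxN, so LuxO stays phosphorylated, the Qrr small RNAs repress LuxR, and light falls by orders of magnitude.

How much HAI-1 does alone varies between labs, so confirm it by rescue. Add synthetic DPD (the AI-2 precursor) and CAI-1 at a few micromolar each, separately and together, in AB medium with 0.1 mM boric acid. Follow light per OD for several hours at 30 °C with good aeration, alongside the parent. Expect at least partial recovery with each and roughly wild-type light with both. If you lack the compounds, use 10 to 20% cell-free wild-type supernatant, with the mutant's own supernatant as the negative control. Only if rescue fails with signals you know are active would I sequence luxO, luxR and the lux operon.

If you wanted a bright strain that responds only to HAI-1, delete the receptor genes luxPQ and cqsS, which removes the competing kinases. Deleting luxM as well lets you set the output with added HAI-1.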